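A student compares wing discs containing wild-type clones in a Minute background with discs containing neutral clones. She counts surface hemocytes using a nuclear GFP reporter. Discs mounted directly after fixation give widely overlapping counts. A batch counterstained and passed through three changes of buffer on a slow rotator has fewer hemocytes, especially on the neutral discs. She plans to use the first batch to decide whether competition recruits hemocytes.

1. Does greater loss from controls justify choosing unwashed discs?

No. Differential retention is the signal. Unwashed discs carry erratic numbers of loose cells that obscure it.

2. How should she proceed?

She should count neutral and known recruiting discs across zero to five gentle 10-minute washes, choose where controls settle low while positives retain cells (often three or four), and apply that unchanged to new samples.

3. Would harsher washing be better?

No, it can empty both groups. Even gentle washing has mixed support across laboratories, so she must verify the separation herself.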